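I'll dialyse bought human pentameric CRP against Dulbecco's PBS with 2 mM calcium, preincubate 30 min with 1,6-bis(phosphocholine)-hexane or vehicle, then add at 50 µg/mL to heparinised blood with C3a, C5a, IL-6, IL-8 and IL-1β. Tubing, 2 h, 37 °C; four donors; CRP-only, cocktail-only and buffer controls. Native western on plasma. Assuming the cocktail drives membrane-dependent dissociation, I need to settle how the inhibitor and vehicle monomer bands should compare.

Pentameric CRP binds phosphocholine on activated cell membranes and microvesicles through a calcium-dependent site on each subunit, and that binding promotes dissociation. 1,6-bis(phosphocholine)-hexane occupies these sites and joins two pentamers face to face as a decamer, keeping them off membranes. Heparin leaves calcium available, so both interactions can occur in the blood. A native western separates monomer from the intact forms.

Could monomer already in the purchased protein confuse the comparison? It would have to make up a large share of the stock to mask new dissociation or activate the cells enough to swamp the cocktail. The pentamer is stable at neutral pH in calcium, and converting it in solution generally takes harsh treatment, such as urea with chelation or heat. Any trace present also goes equally into the inhibitor and vehicle tubes and appears in the CRP-only control. It could add a faint common baseline, but it would not create a difference between those lanes.

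The vehicle lane with CRP plus cocktail should therefore show the strongest monomer band. With inhibitor in sufficient molar excess over the binding sites (about 2 µM at 50 µg/mL), the band should be clearly weaker, approaching the CRP-only level, with more CRP remaining intact. Cocktail-only and buffer lanes should show little or none. Intensities will vary between the four donors, so I will compare within each donor, expecting less monomer with inhibitor each time.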